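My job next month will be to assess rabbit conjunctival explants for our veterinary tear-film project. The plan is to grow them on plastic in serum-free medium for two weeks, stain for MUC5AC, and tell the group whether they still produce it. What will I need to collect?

I could wrongly call a stained culture productive. Human outgrowths on plastic in keratinocyte serum-free medium stain at day 14 despite losing almost all full-size MUC5AC. That's unproven for rabbits, but I'll start by blotting with a rabbit-reactive antibody, comparing the roughly 500 kDa smear per microgram on days 7 and 14 with each animal's fresh cells. As a check, I'll compare one animal's mRNA and stained fraction, fresh and at day 14, with a no-primary control. A far steeper mRNA drop means staining exaggerates output. I'll reserve fresh cells before plating anything.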